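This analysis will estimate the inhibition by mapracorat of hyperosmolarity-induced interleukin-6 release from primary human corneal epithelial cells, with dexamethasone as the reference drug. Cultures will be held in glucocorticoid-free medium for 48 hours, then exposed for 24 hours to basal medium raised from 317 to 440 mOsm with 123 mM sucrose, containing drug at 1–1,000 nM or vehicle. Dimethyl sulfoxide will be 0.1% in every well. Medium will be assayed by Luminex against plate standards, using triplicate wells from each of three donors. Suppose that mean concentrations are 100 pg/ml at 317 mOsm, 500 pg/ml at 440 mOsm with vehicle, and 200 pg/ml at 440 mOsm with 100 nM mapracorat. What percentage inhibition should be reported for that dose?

I start with the part of the release that hyperosmolarity caused, which is 500 minus 100, or 400 pg/ml. With mapracorat, that increment falls to 100 pg/ml.

If my answer turned out wrong despite good standards and vehicle controls, what would they have missed? The likeliest candidate is cell loss, because Luminex measures interleukin-6 in the medium regardless of how many cells produced it. The osmotic stress itself is shared by the drug and vehicle wells, however, and 440 mOsm for 24 hours is a moderate challenge that these cells generally tolerate. The solvent is also matched. To explain a fall from 500 to 200 pg/ml, mapracorat would have to remove roughly 60% of the secreting cells beyond any loss caused by sucrose. That is implausible for a glucocorticoid receptor agonist at 100 nM, whereas suppressing interleukin-6 is its expected action. Even a 10% drug-specific loss would only lower the estimate to about 69%.

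I also wonder whether the drug lowers basal secretion, which the untreated isotonic wells cannot show. That could affect how specific the action is to osmotic signalling, but it would not change inhibition as conventionally defined against the vehicle baseline.

I would therefore report 75% inhibition of hyperosmolarity-induced interleukin-6 release at 100 nM mapracorat, calculated as (500 − 200)/(500 − 100) × 100. The 60% figure obtained without subtracting the baseline describes the reduction in total release.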